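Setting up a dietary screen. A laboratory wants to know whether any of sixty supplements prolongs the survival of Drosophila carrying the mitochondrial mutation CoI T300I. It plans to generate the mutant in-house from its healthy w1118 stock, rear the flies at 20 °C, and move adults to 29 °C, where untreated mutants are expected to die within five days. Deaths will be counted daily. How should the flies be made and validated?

Most people would make the mutation in the stock at hand, sequence the target site and start the screen. This is likely to spend months producing flies that stay healthy at 29 °C. T300I is lethal at that temperature when residue 109 of another mitochondrially encoded subunit, CoIII, is leucine. With proline there, the mutants emerge normally and have normal lifespan and ATP levels. Most stocks carry proline, including at least one w1118 line, and a screen in such flies would have no early death to prevent.

The choice of maternal donor therefore matters more than any later step.

1. Genotype CoIII 109 in the actual culture you intend to use. Neither its name nor its vigour is a guide, since leucine and proline flies without T300I live and move alike.

2. If it carries proline, obtain another stock and confirm that it carries leucine. Crossing your females to leucine males will achieve nothing, because offspring receive their mtDNA from their mothers.

3. Generate T300I in the leucine mtDNA, and pass it through females in every cross. If you want w1118 nuclear genes, bring them in through males.

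4. Confirm both T300I and leucine 109 in each recovered line, and check that the line contains only one mtDNA type.

5. Prepare controls with the donor's unmutated mtDNA in the same nuclear background, so that a survival difference can be attributed to the mutation.

6. Maintain the lines at 18–22 °C. Even leucine mutants are healthy in this range, so good health here says nothing about whether the construction has worked.

7. Shift a small batch to 29 °C on unsupplemented food. Mutant adults should die within five days, and developing mutants should fail to emerge. If adults live longer, recheck CoIII before investigating food or incubators.

For this screen, genotype the w1118 culture now, replace it as donor if it has proline, and order the sixty supplements once a leucine mutant line dies on schedule.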